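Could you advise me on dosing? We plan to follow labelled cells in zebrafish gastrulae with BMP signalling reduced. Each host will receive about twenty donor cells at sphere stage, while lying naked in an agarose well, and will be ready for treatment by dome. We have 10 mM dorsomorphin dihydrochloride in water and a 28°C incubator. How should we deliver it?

With anything supplied from outside, I first trace its route to the cells. A covering along that route can hold back the dose and make responsive tissue seem indifferent. Your salt is reported to dorsalize embryos much less when they are inside their chorions, probably for that reason.

That requires a chorion, however, and your hosts will have lost theirs before transplantation. An ordinary bath will do.

At dome, move about 30 hosts, with minimal carryover, into 5 mL of E3 containing 5 μL of stock, which gives 10 μM. Give control hosts water instead. Handle them as you would after any transplant, using a wide, fire-polished pipette and thinly agarose-coated dishes. Incubate them in the dark at 28°C, and expect moderate dorsalization.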